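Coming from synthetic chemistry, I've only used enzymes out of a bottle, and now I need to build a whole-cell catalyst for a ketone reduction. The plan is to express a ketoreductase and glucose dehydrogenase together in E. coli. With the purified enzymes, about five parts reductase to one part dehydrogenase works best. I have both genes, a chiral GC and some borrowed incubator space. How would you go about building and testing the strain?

I would put both genes on one pET plasmid in BL21(DE3), reductase first, each with its own ribosome binding site. Order three or four versions with a strong site for the reductase and progressively weaker ones for the dehydrogenase. Treat 5:1 as a starting point, since folding and cofactor levels differ inside cells, and a vendor can do the cloning.

Grow 50 mL cultures in TB with antibiotic, shaking at 37 °C to an OD600 of 0.6 to 0.8. Add 0.2 mM IPTG, shake overnight at 20 °C and centrifuge. Have a colleague help you check both soluble proteins by SDS-PAGE.

Test 50 g/L wet cells at 30 °C in 100 mM phosphate, pH 7, with 20 mM ketone, 1.5 equivalents of glucose and up to 5% DMSO. Extract samples with ethyl acetate at 1, 4 and 24 hours for conversion and ee. Include empty-vector cells, because native reductases can erode selectivity. Gluconic acid accumulates, so titrate with base at higher loadings.

If conversion is slow, try freeze-thawed cells with 0.2 mM NADP or NAD, as your reductase requires. Spiking lysate with each bottled enzyme shows which is limiting. If balancing proves awkward, express them separately and mix the lysates, which is also the quickest route for a one-off batch.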